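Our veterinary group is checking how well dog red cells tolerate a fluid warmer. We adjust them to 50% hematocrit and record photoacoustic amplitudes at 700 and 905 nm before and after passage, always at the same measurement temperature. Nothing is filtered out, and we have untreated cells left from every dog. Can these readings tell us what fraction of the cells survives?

They probably can. Although all the hemoglobin remains, its apparent concentration in dense suspensions tends to follow intact cells. Unmix the fluence- and gain-normalized amplitudes into oxyhemoglobin and deoxyhemoglobin, and sum them. Divide the sum after warming by the sum before to estimate survival, so that 0.8 suggests about four cells in five remain. Support is limited and may not carry over to dogs. Calibrate each animal using untreated cells mixed with 0–30% of their own clarified lysate, and run replicates, since losing a few percent may go unnoticed.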